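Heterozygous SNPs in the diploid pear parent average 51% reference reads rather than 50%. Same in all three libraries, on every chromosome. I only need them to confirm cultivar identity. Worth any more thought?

No, that's normal, and you can go ahead with the identity check. Reads carrying the reference allele have one fewer mismatch, so they map slightly more readily. A 1% excess across every library and chromosome is just what this mild reference bias looks like. At 30x, it shifts the expected reference count from 15 reads to 15.3, far less than ordinary sampling noise. Correcting it would matter for something like allele-specific expression, but you have no need to remap or resequence.

For confirming the cultivar, I'd do the following:

1. Keep biallelic SNPs with mapping quality of at least 30, genotype quality of at least 20, and depth between about 15 reads and twice the median. The upper limit removes many collapsed repeats, which can masquerade as heterozygous sites.

2. Compare genotypes with an authenticated sample or a published profile, using bcftools gtcheck or a simple count of matches. A few hundred informative SNPs spread across the 17 chromosomes are plenty. If the profile comes from an array, check that the assembly version and allele strand agree first, since either can make a true match look poor.

3. Use the agreement among your three libraries as the yardstick for error. The same cultivar should match about that well, typically around 99% or better at well-covered sites, and perhaps slightly less across platforms. Even parents and siblings will fall clearly below that.

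A match won't separate a cultivar from its bud sports, such as Bartlett and its red forms, because they are nearly identical genetically. If that distinction matters, use the fruit characters and the tree's source records.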